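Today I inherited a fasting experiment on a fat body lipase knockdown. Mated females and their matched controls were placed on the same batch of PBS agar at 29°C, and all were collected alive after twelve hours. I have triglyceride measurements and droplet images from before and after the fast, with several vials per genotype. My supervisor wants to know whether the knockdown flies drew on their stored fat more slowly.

Does the PBS matter here? It would if I were reading death times as the limit of the reserves, or following lipid for a week, because flies on it can die before their stores require. That work calls for agar with the holidic diet's minerals and buffer. But these flies were all collected alive at twelve hours, and both genotypes shared one medium. PBS suits such an acute, matched comparison. I will analyse triglyceride as usual, testing the genotype by time interaction with vials as replicates, and check that the images agree.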